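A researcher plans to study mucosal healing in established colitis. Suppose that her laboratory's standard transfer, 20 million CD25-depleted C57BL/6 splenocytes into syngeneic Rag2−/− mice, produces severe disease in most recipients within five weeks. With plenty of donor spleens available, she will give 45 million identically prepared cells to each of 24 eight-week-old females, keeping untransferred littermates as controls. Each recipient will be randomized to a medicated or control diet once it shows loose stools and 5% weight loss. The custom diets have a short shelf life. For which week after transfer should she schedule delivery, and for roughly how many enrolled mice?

Should more cells bring disease sooner? My first thought is yes, perhaps by week three or four. But that assumes each cell behaves the same at either dose. Transfer colitis depends on T cells expanding vigorously in an empty host. A larger inoculum fills that space sooner, and the cells compete for cytokines and antigen.

What else is she transferring? These are depleted splenocytes, not sorted naive T cells. Removing CD25-positive cells leaves behind Foxp3-positive cells that express little or no CD25. Those can regain it and expand on the IL-2 made by their activated neighbours. At 45 million, she gives 2.25 times as many.

Doesn't the unchanged ratio keep the outcome the same? Not necessarily. At the usual dose, effectors evidently outrun regulation. With more regulatory founders and less expansion per effector, control may be established before the gut is damaged. Disease could then be milder, later or absent.

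Could sex or age explain a shortfall instead? Eight-week-old females are ordinary recipients, and the laboratory's flora already supports colitis. The dose is the untested change. Her untransferred littermates cannot tell her in advance what it will do. Enrollment also requires both loose stools and weight loss, so even partial protection could leave few eligible mice while the diet expires.

I therefore can't give a dependable delivery week for 45 million cells. I think there is a substantial risk that only a minority would qualify by week five, though I can't be sure where protection begins. I would return to the validated 20 million cells and schedule delivery for about week three, ahead of severe disease. On that plan, she can reasonably budget for 18 to 20 of the 24 mice, enrolling mostly during weeks three to five.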